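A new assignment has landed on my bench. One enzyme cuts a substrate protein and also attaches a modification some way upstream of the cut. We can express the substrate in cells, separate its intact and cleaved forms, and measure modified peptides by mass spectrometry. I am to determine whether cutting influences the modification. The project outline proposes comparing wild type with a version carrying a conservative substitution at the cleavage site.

The same enzyme does both jobs, and the proposed mutant leaves its docking site intact. It could bind there, fail to cut and linger, lowering nearby modification in a way I would mistake for a need for cleavage. That probably happens with O-GlcNAc transferase on HCF-1, although the evidence is thin and I must test it here.

I will block cutting by mutating the docking residues, keeping the cleavage residue, and confirm with a deletion of the whole site. This only isolates cleavage if the upstream region recruits the enzyme independently, so I will test that region alone. I will also verify loss of cutting and compare binding across constructs with any cofactor present.

For one upstream peptide, I will divide each form's signal by the sum of all forms, including unmodified, treating wild-type precursor and product separately. Agreement among those two, the docking mutant and the deletion means cleavage matters little. A decrease only in the conservative substitution is an artifact. A change shared by docking mutant and deletion could reflect lost cleavage or lost recruitment.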